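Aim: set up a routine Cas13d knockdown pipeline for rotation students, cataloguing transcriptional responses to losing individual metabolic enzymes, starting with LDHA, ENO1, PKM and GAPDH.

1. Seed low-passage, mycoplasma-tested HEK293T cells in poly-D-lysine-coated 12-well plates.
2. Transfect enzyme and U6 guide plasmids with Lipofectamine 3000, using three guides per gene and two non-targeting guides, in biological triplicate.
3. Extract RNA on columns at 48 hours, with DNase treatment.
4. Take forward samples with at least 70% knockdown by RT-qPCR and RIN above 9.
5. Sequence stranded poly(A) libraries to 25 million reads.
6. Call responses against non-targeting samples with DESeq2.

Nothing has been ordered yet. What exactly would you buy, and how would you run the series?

The choice of enzyme depends on how much target it will meet. LDHA, ENO1, PKM and GAPDH are among the more abundant transcripts in HEK293T cells, at roughly hundreds to thousands of copies per cell, against around ten for a typical message. Target binding activates Cas13d's exposed nuclease site, which can also cut bystander RNA. Strong plasmid expression and continually replenished targets could therefore keep tens to hundreds of times more enzyme active than an ordinary target would. With standard RfxCas13d, the resulting RNA loss and stress could resemble a shared response to impaired glycolysis.

The planned controls would probably miss this. Non-targeting guides leave the enzyme inactive, while all three targeting guides could produce the same collateral signature. Selecting for strong knockdown may enrich for it. A RIN above 9 excludes severe ribosomal RNA damage but not substantial messenger loss, and DESeq2 normalisation would conceal a global decline.

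Other concerns are smaller. HEK293T transfection is usually efficient enough for 70% bulk knockdown, and 25 million reads is adequate. These proteins are long-lived, but two or so divisions in 48 hours should dilute them appreciably, allowing a catalogue of early responses to partial depletion.

I am fairly confident that collateral cleavage is the main risk, and would make two changes. First, buy a plasmid encoding high-fidelity RfxCas13d, the N2V8 variant sold as hfCas13d, with a compatible U6 guide backbone and the other reagents as listed. Second, because results with this variant differ between labs and it may retain some collateral activity, include a control in which it targets a co-transfected, dispensable reporter expressed at roughly GAPDH levels, compared with the same reporter plus a non-targeting guide. Sequence that pair alongside GAPDH before handing the series to students, and run the remaining genes as written only if reporter knockdown leaves the transcriptome largely undisturbed.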